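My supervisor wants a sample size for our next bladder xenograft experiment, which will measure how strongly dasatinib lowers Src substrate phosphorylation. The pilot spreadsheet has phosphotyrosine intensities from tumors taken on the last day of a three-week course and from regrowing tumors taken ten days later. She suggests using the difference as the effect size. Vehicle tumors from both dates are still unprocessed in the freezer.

These intensities come from chronically dosed tissue, where Src kinases, their substrates and other dasatinib targets can remain suppressed one to three weeks after the drug leaves circulation. Regrowth doesn't demonstrate recovery, and RNA sequencing couldn't either. Using day ten as the baseline could shrink my effect, and halving it would roughly quadruple the mice required.

I'll run the vehicles alongside treated material, calculate log2(treated / matched vehicle mean) for each date, and power on the end-of-dosing effect and variance. Persistence is sparsely documented, so the day-ten ratios will test it here.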